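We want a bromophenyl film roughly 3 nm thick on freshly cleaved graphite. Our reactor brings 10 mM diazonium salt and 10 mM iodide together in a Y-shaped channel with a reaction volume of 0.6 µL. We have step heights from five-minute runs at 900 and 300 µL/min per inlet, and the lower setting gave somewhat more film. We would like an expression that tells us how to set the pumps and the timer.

Start with the radicals, R, that build the film. They are produced at a local rate P and trapped by iodine with k ≈ 10¹⁰ M⁻¹ s⁻¹. Grouping other losses into k′ gives

d[R]/dt = P − (k[I₂] + k′)[R].

Radicals are short-lived, so production and loss nearly balance. Where trapping dominates,

[R] ≈ P/(k[I₂]).

Slower flow improves mixing and initially raises P. But making radicals also makes iodine, so the denominator grows with residence time. Once it grows faster than P, radical concentration falls. Thickness can therefore peak at an intermediate flow and return to a monolayer below it. Extending your fast-flow trend could overpredict thickness two- to threefold.

At fixed flow, the solution composition is steady, so radical exposure is [R] multiplied by run time. The procedure follows from maximizing the first factor and then increasing the second.

1. Calculate residence time as τ = V/Q, where Q includes both inlets. A starting value of 0.2 seconds requires 90 µL/min per inlet here.

2. Run 45, 90 and 180 µL/min for five minutes each, widening the range until the thickest film has a thinner one on either side.

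3. Judge by atomic force microscopy at identical positions, resolving 1 nm steps and scratching to graphite where necessary. Raman D/G does not follow multilayer growth.

4. Map along the channel. Downstream liquid is older, so a rise and then a fall warns against slowing further.

5. Extend the best run. Growth slows greatly after the first layer, so budget roughly two hours and measure again.

For numerical predictions, model production, grafting, iodine formation and trapping with no-slip walls, using concentrations beside the graphite. Fit the grafting and iodine formation constants to your profiles. The iodine explanation is inferred and the optimum poorly established, so test the model at a flow left out of the fit.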